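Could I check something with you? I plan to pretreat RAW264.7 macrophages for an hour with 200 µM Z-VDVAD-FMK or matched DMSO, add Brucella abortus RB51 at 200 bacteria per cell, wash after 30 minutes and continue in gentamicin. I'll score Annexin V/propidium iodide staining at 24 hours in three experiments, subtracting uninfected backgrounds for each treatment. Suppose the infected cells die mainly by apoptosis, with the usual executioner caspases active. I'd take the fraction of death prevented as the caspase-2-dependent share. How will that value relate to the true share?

Let's start with what the inhibitor can reach. VDVAD is a preferred caspase-2 sequence, but caspase-3 also recognises it well, as does caspase-7 to some degree. Because the FMK group reacts irreversibly, even a weaker target is eventually disabled.

We can put rough numbers on that. A millilitre at 200 µM holds 200 nmol of inhibitor, while a million cells hold perhaps 0.1–1 pmol of caspases, so the enzymes won't exhaust it. Suppose the cytosol reaches only 1% of the outside concentration, or 2 µM. At a rough inactivation constant of 1,000–10,000 per molar per second, active caspase-3 has a half-life of about half a minute to six minutes. Apoptosis develops over hours, so even tenfold slower inhibition would matter. We would therefore protect cells whether or not caspase-2 started their death, and subtracting uninfected backgrounds cannot correct that.

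What could push us the other way? The wash comes before most caspase activation, and dormant proenzymes react poorly with the inhibitor. If we don't add it back, protection depends on what the cells retain and may fade, although what remains is still unselective. Blocked cells may also die by another route and take up propidium iodide. To cancel the bias, these escapes would have to match all the off-target rescue, which is unlikely with sustained inhibition of mainly apoptotic death.

So we should expect the value to overestimate the true caspase-2-dependent share, possibly greatly. We could see strong protection even if that share were zero. We can report it as Z-VDVAD-FMK-sensitive death, keeping the inhibitor present after the wash. To measure caspase-2's contribution, we should use knockout or verified knockdown cells, ideally with rescue, and check that bacterial uptake is comparable. Any protection the inhibitor still gives in knockout cells would directly show its off-target effect.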